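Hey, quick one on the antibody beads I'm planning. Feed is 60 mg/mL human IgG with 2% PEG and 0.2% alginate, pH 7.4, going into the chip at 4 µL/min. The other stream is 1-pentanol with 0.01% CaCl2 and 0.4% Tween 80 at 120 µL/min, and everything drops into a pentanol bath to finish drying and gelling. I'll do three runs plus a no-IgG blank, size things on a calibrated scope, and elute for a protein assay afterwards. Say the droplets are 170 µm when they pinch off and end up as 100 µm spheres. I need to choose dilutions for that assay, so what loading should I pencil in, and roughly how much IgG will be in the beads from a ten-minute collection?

Pencil in about 300 mg of IgG per mL of bead volume, and about 2.4 mg in a ten-minute collection.

Going from 170 to 100 µm shrinks the volume by 1.7 cubed, or 4.9-fold, which takes 60 mg/mL to roughly 295 mg/mL. Ten minutes at 4 µL/min delivers 40 µL of feed, containing 2.4 mg. That works out to roughly 15,500 beads with 0.15 µg each, and about 8 µL of beads in total.

Those figures assume the antibody stays put, and with a 30-fold excess of pentanol plus Tween you might wonder about leaching before the beads set. However, IgG is a large, charged protein that is essentially insoluble in pentanol, and a little nonionic surfactant won't carry an appreciable amount across. The solvent draws out water and leaves the protein behind, so expect close to full capture.

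If you elute the whole collection into 1 mL, expect up to about 2.4 mg/mL. Dilutions of 1:2, 1:5 and 1:10 will sit comfortably on a standard BCA curve. Use IgG standards and dilute your blank beads' eluate the same way.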